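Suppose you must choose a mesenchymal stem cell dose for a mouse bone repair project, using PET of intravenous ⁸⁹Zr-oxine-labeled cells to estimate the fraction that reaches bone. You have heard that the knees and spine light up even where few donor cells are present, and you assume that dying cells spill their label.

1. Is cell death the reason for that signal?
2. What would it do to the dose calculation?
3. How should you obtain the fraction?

1. It may be. The excess is largely ⁸⁹Zr that has left the cells and settled in bone, but leakage from living cells could also supply it. Chelation helps in either case.

2. The dose equals the cells needed in bone divided by the fraction arriving, so an inflated fraction makes you give too few.

3. Administer deferoxamine, 50 mg/kg intramuscularly, 30 minutes before the cells and thrice daily throughout imaging, keeping an unchelated group for comparison. Take the fraction from chelated mice at day 3 or later, confirm it by donor-specific qPCR, and calculate the dose from that.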